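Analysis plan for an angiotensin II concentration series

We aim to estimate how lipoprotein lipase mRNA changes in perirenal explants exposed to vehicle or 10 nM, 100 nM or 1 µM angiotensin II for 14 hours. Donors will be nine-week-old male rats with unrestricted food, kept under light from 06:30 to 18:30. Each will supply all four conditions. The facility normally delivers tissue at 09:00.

We will request euthanasia from 12:30, six hours into the light period, with feeding uninterrupted. Sensitivity appears to follow phospholipase C β4 abundance and can be absent at lights-on even in fed donors. Routine delivery falls at an uncharacterized hour soon afterward and could produce a misleadingly flat curve.

The outcome at each dose will be 2^(−ΔΔCt), normalized to a reference gene and the same donor's vehicle. Because the window is only roughly mapped, a preliminary comparison of ΔΔCt at 06:30 and 12:30 will check it and guide animal numbers.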